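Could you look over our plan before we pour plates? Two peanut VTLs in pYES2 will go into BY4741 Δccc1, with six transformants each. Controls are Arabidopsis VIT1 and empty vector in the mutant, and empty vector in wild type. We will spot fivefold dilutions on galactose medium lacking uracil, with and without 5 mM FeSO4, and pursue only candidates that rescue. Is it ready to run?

One might fear that overproducing a membrane protein will itself stunt growth, but your galactose plates without added iron will reveal that.

The weak point is that a final rejection rests on a single genetic setting. How far a foreign gene relieves a defect can vary from one strain to the next, and picking more colonies samples none of that variation.

All six of your transformants will be BY4741, where plant VTL rescue can be absent even when it is plain to see in DY150. VIT1 offers no guarantee, as its rescue may survive conditions that hide a weaker one. Support for the strain effect is modest and its basis is unknown, but your decision rule could eliminate two real iron transporters on a plate with perfect controls.

Make one substitution before running it. Get Δccc1 in DY150, a W303 derivative, together with its parent, and move both candidates and all controls into that background. Your medium and dilutions can stay as they are. If nobody can supply it, deleting CCC1 in another W303 strain is a reasonable fallback, once validated. Count partial improvement over the empty-vector mutant as rescue, and keep any BY4741 negative on your list until it has been tried in DY150.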